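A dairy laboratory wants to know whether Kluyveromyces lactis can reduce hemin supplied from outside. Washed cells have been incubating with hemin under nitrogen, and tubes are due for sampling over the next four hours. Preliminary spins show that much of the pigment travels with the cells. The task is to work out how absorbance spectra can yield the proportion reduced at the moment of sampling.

The ferrous heme in an extract has two sources: reduction during incubation, R, and reduction during handling, E. With oxygen excluded, blanked and baseline-corrected A557 equals k(R + E), where k combines absorptivity and path length. Dithionite reduces all recovered heme, T, giving kT. Therefore:

100 × A557 before / A557 after = 100 × (R + E) / T.

The ratio cancels k but keeps E. Standard 40% pyridine applied to yeast makes E grow, probably through lysis. No established correction exists, so E must be kept small.

Since 10–20% gives fairly stable signals even with NaOH, strip the pellet anaerobically with 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and centrifuge at once. With the cells gone, combine 500 µL extract, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Pyridine is now (50 + 150)/1000, or 20%. Scan sealed, adding dithionite last.

These concentrations have limited support. For K. lactis, try 10%, 20% and 40%, keeping the lowest with steady readings and adequate recovery. Steadiness shows only that E has stopped growing.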